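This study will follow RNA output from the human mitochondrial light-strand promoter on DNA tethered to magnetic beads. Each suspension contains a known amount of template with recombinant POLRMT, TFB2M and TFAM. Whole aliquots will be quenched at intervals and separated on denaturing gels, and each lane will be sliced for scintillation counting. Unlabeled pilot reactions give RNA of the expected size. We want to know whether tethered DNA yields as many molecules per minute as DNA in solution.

Counts in a slice will arise from a labeled primer incorporated once per transcript, so they depend on how well POLRMT extends that primer. Both arms will therefore use the RNA trinucleotide corresponding to +1 through +3, radiolabeled on its 5′ phosphate.

Its three identical bases might suggest slippage, but it gives specific, full-length products. It is the dinucleotide that slips, and it can also take up the +4 nucleotide prematurely and go no further. A +2 to +4 trimer appears better anchored but initiates poorly. Either substitute could understate output by an unknown amount.

Because the support for this choice is qualitative, we will verify it on beads. The repeated nucleotide alone should produce no ladder, the +4 nucleotide alone should add one base, and all four unlabeled NTPs should give the complete run-off.

Primer will be raised until yield plateaus and kept in excess over product. Every slice will be counted, including free primer. Primed run-off concentration will equal total primer concentration × run-off counts ÷ summed lane counts. We will divide by template concentration and compare slopes over the linear interval.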